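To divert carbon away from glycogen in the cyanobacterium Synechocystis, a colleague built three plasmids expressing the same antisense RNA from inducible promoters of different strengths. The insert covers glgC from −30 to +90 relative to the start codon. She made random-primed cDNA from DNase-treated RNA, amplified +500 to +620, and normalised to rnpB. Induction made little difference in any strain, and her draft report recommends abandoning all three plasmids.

The recommendation is premature, because the assay never examined the targeted site. RNA can be lost where antisense binds while the downstream portion persists, making a working construct look inactive. The evidence is sparse and inconsistent, and may not apply to cyanobacteria, so she should compare positions directly.

She should rerun her cDNA with a forward primer near +20, inside the target, and a reverse near +170, wholly beyond it. This pair requires continuity through most of the binding site. Unlike a fully internal pair, it cannot amplify the antisense or plasmid exponentially.

For old and new amplicons separately, she should subtract the rnpB Ct, take induced minus uninduced to get ΔΔCt, and report 2^(−ΔΔCt). A fall in the new one alone indicates local depletion, provided three controls pass. Pure plasmid should yield essentially nothing, inducer should leave empty-vector cells unchanged, and equal induced and uninduced RNA mixed before reverse transcription should give their linear mean.

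If neither amplicon falls, she should confirm antisense expression and measure GlgC activity before discarding anything.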